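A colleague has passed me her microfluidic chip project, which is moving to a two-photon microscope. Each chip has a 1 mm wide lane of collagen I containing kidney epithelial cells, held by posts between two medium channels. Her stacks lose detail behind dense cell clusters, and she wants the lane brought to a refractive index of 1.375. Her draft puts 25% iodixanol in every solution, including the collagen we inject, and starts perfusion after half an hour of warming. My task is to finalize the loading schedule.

If I follow that draft, the pump will probably flush the cells away. The lane becomes solid only when collagen builds fibrils, a process that iodixanol can suppress at a mere 3%. Surface tension at the posts could disguise the failure until flow begins. Collagen regains its ability to set once iodixanol is gone, but I cannot rely on it staying in place that long.

So I will inject collagen and cells with no iodixanol anywhere on the chip, then warm for 30–60 minutes. When leftover mix in a tube holds on tipping, I will fill both side channels with isotonic 25% w/v medium. I will renew the reservoirs two or three times, budget roughly an hour for diffusion, and keep perfusing that medium during acquisition.

I do not know how formed fibrils will respond. Three cell-free gels, one plain, one soaked and one premixed, will get a tilt test first. Then I will confirm that a soaked lane withstands a whole session of flow and supports living, spreading cells.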